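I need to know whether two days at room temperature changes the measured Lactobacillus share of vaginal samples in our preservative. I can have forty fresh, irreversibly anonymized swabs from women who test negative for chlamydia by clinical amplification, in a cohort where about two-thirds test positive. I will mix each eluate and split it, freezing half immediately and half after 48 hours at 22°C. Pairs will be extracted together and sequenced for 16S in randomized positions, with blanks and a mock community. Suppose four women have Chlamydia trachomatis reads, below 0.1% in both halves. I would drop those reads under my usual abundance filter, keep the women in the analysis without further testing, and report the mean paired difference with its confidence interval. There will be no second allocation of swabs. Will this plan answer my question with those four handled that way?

Removing reads that make up less than 0.1% of a sample changes its Lactobacillus share by at most about a tenth of a percentage point. Because the filter acts on both halves, even that shift should largely cancel in the paired difference. Numerically, the four women's chlamydia reads can hardly touch my answer.

Could they signal something worse? They might reflect a low-level infection missed by the clinical assay, or slight contamination in a setting where positive samples are common. A real infection would not spoil a storage comparison in which each woman is her own control. Contamination heavy enough to matter should show in the blanks or mock community, and joint extraction with randomized positions keeps it from favouring either treatment. Retesting would thus change nothing in the analysis, and with irreversible anonymization it could not guide anyone's care. Excluding the four would simply cost a tenth of my irreplaceable pairs.

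My swabs do come from the negative third of the cohort, who may have more Lactobacillus-dominated communities than the rest. A sample near 100% has little room to reveal differential growth or decay. However, mixed communities are common in women without chlamydia too, so forty swabs should include some, and the immediately frozen halves will show the range I have covered. I would describe the result as applying to that range, without claiming to have tested infected women.

Extraction and 16S amplification also recover some organisms better than others, and freezing may have its own effect. Both halves go through those same steps, though. If two days in preservative makes Lactobacillus easier or harder to extract, that belongs in the result, because my question concerns the measured share.

I am confident that the comparison is fair, although its precision will depend on the scatter. If paired differences have a standard deviation of five percentage points, the interval will extend about 1.6 points either side of the mean. I will go ahead as planned, filtering the reads and keeping all forty women without further testing.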